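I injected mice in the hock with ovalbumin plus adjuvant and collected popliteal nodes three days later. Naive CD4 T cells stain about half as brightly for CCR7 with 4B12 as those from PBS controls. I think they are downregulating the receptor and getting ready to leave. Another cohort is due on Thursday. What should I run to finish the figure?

Stain acid-washed and mock-washed aliquots from every mouse, controls included, before claiming downregulation. Inflamed nodes may contain extra CCL19, which can block 4B12 binding, so cells receiving a retention signal can look ready to leave.

This isn't seen in every lab, so first check that CCL19 loading on ice dims your control cells. Try ice-cold 0.2 M acetic acid, 0.5 M NaCl for 15–60 seconds. Adopt the shortest treatment that recovers their signal without harming viability, lineage markers or CCR7 on unloaded cells.

On Thursday, keep everything cold. Treat the aliquots, immediately add excess buffered medium, wash twice and stain identically with a viability dye. Subtract each aliquot's fluorescence-minus-one median from its naive CD4 median to get S. Report both signals and the rough masked fraction, 1 − S(mock)/S(acid).

If immunized samples rise to match washed controls, occupancy is likely. If controls fall instead, suspect acid damage. A lingering gap warrants permeabilized staining and mRNA analysis. Measure node CCL19 too, and assess egress before saying anything about departure.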